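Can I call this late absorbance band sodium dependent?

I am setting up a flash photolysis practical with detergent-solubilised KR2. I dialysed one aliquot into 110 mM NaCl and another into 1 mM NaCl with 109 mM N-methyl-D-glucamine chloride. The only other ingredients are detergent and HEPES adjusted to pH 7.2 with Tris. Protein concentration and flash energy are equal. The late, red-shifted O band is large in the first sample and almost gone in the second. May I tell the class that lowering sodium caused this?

Best answer: Yes, you may. Comparisons like this become awkward when KCl replaces the NaCl. KR2 pumps potassium weakly, so around 100 mM can produce a small O band that gets credited to leftover sodium. Your buffers contain no potassium, however. N-methyl-D-glucamine is too bulky to be transported, and you have kept pH and ionic strength equal, so the ordinary reading stands.

Process the traces as usual. Subtract the pre-flash baseline, average the repeats, and read the peak O amplitude at the same wavelength in both samples. Report the two amplitudes with their uncertainties, and conclude that O accumulation depends on sodium at pH 7.2. That claim needs no additional buffer. Keep it worded as a statement about O, since the height of the band does not measure pumping or reveal which ion moves when the band is faint.

Results vary between laboratories, so check your own batch before the class. Adding NaCl back to the low-sodium cuvette should restore the band, and it makes a good demonstration too.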